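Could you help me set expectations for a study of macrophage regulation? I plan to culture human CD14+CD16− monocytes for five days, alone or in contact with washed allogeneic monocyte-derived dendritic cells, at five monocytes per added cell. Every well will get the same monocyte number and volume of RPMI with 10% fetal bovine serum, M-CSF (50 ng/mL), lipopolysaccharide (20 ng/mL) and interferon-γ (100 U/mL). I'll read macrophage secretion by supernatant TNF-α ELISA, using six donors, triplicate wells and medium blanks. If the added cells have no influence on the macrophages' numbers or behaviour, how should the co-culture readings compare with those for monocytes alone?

The ELISA measures all the TNF-α in the well, whichever cell made it, so we need to ask what the dendritic cells do in this medium. Monocyte-derived dendritic cells respond strongly to lipopolysaccharide, especially with interferon-γ, and secrete TNF-α themselves. Washing removes what they made beforehand but does not stop new production, and medium blanks cannot correct for it.

Their contribution would be negligible only if their output per cell were far below that of the monocytes. You are adding 20% more cells, so equal output per cell would raise the reading by roughly 20%, and three times the output would raise it by roughly 60%. Comparable or greater output is plausible, although cells previously matured with lipopolysaccharide could give much less. The added cells could also take up some TNF-α, but that is unlikely to outweigh their secretion under such strong stimulation.

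I would therefore expect the co-cultures to read higher than monocytes alone, probably by tens of percent, even with no influence on the macrophages. An increase would not by itself show enhancement, and equal readings could conceal suppression. Add wells containing only dendritic cells, at the same number and in the same stimulated medium for five days, and compare the co-culture with the sum of the two separate cultures. That sum is approximate, because the monocytes may alter dendritic cell secretion. To assign a change to the macrophages, use intracellular TNF-α staining at an early time point, with one population labelled before mixing.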